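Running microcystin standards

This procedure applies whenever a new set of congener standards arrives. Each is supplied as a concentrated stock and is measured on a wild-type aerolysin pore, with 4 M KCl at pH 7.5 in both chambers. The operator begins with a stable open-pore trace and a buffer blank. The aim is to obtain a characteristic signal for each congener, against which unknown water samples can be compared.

Aerolysin in this electrolyte captures microcystins easily and is slow to release them, so very little is needed.

1. Load cis with 50 nM MC-LR, or at most 25 nM MC-LY or MC-LW. Higher loading can cause persistent two-level blockades that obscure identity.

2. Run the whole set at 160 mV if it includes MC-LF, MC-LY or MC-LW, because these stay too long at 100 mV.

3. Look at the trace before topping up, because a clogged pore also counts slowly. Dilute and recheck the voltage if events step or stick. Otherwise, extend the recording.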